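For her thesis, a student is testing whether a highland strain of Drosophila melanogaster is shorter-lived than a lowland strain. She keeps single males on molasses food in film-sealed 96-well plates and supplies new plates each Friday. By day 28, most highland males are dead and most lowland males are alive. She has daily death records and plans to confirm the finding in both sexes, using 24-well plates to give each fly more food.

**Question 1. Would her planned repeat establish a difference in ageing?**

It would not, because it keeps the weekly interval. Moisture from the food condenses in closed wells and runs together into drops, which apparently cause fatal accidents. Susceptibility depends on the strain, so healthy lowland flies do not show that the housing suits highland flies. Switching to 24-well plates is unlikely to save them and could reduce survival at older ages.

**Question 2. How should she run it instead?**

Above all, she should replace plates every 2–3 days for both strains, preserving each fly's well position. Three changes a week come to roughly eleven over the assay, compared with three before. If that is too much work, she should cut the plate count.

She should keep the 96-well format, add about 170 µL of food to each well, and wait for it to cool and lose its surface moisture before applying film. Cutting a cross over every well allows transfer by aspirator, which avoids repeated anesthesia. Fans and uniform lighting help prevent the temperature differences that could promote condensation.

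**Question 3. How can she tell whether to trust the outcome?**

She should inspect for droplets at every change and mark dead flies that are wet or stuck. She should then group her records by days since transfer and calculate:

Daily death rate = deaths that day ÷ flies alive when that day began.

A recurring rise that resets with fresh plates points to the housing, as does a strain gap that shrinks under the new schedule.

These checks matter because the advice rests on males of very few strains, with neither the cause nor full recovery of lifespan established. Before relaxing the schedule, she should test each strain and sex for all 28 days, comparing replicate weekly plates, replicate 2–3 day plates and conventional vials. Whatever interval the least tolerant group needs applies to every group.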